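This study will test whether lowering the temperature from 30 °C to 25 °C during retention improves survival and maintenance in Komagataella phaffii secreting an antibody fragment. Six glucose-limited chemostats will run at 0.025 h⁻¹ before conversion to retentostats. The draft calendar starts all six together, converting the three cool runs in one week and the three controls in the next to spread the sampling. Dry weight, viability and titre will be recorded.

A direct comparison could credit cooling with a benefit caused by switching earlier. The controls' additional chemostat week could itself nearly double maintenance and depress viability and biomass yield, although both groups would be at steady state and few generations apart. We will therefore stagger inoculation and switch every vessel at about seven volume changes (280 hours), after confirming steady state. Maintenance will be fitted per run, allowing for death and production. Runs that overrun will be reported separately without numerical correction, because the size of this effect is poorly established.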